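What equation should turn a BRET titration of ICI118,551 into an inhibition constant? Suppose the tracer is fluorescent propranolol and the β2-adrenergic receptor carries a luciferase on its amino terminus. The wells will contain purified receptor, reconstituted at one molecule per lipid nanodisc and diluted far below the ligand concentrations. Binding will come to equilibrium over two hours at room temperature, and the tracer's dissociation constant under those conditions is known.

Begin with what produces the signal. In live cells overexpressing this receptor, bystander BRET reports tracer density around a separate membrane luciferase. There, low ICI118,551 concentrations raise the signal after two hours at room temperature, so the incubation belongs on ice. Here the receptor is purified. No cell can deliver more receptor or release stored tracer, and each receptor already carries its own donor. Ordinary competition applies.

1. Let L be the tracer concentration and Kd its dissociation constant, with I and Ki the same quantities for the competitor.
2. Empty, tracer-bound and competitor-bound receptors occur in the proportions 1 : L/Kd : I/Ki.
3. Specific BRET is therefore proportional to (L/Kd)/(1 + L/Kd + I/Ki).
4. Dividing by its value at I = 0 gives 1/(1 + I/IC50), where IC50 = Ki(1 + L/Kd). This can only fall as I increases.

Incubate at room temperature as planned, subtract the nonspecific signal, fit that one-site curve and report Ki = IC50/(1 + L/Kd).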